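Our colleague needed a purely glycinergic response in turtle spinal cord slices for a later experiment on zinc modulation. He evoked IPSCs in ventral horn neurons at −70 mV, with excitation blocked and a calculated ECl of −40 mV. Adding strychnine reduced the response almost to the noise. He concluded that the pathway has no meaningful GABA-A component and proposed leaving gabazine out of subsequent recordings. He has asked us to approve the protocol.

Keep the gabazine until both components have been measured across voltages in each test cell. A flat trace at −70 mV cannot exclude a substantial GABA-A conductance. Despite dialysis, inhibitory currents may reverse up to about 30 mV negative to calculated ECl, with GABA and glycine separated by 10–15 mV. Here, that could put GABA right at reversal while glycine stays visible.

He should use a caesium internal containing QX-314 and stimulate during steps from −105 to +15 mV, in control, strychnine and finally both blockers. After removing the baseline, he should average a fixed window and correct the voltages for junction potential and the drop across uncompensated series resistance. A spline through the strychnine data describes GABA, and subtracting it from the control spline describes glycine. The slopes at −60 mV then give the relevant quantity, g_GABA/(g_GABA + g_gly).

If recordings are short, comparing currents at +10 to +40 mV is a reasonable fallback, overstating the ratio by perhaps 10–25%. Such reversal shifts are not universally observed, so he should check where his turtle curves cross zero.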